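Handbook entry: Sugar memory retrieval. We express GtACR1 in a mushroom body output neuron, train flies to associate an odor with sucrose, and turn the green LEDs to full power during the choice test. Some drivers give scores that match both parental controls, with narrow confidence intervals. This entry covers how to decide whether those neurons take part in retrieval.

1. Log the result as "no effect detected at this dose." A silencing phenotype can be present in dim light and vanish in bright light, so even a precise null leaves the question open.
2. Repeat at 1, 5, 20 and 100 percent power. This step matters most, because extra flies at full power reveal nothing about lower settings. Keep timing fixed, illuminate only the choice test, and measure irradiance at the flies, since percentages differ between chambers.
3. Include both parental controls at each setting, because light itself alters behavior.
4. Calculate experimental minus control means at each dose, with confidence intervals corrected for multiple comparisons. Test the genotype-by-dose interaction, since one significant dose does not show that doses differ.
5. Check walking, because impaired flies give invalid choice scores.
6. Confirm any effective dose in new flies. Evidence for vanishing phenotypes is limited, and bright light works for some neurons.
7. Report the whole series. Reserve "not required" for negligible effects throughout with verified inhibition, since failed silencing also gives a null.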